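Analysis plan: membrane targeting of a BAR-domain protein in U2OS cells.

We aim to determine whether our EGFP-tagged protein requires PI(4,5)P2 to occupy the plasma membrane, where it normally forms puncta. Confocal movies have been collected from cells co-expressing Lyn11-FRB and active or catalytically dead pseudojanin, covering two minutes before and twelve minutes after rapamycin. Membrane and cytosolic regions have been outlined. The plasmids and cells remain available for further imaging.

The first analysis will establish whether Lyn11-FRB has changed the starting localization. The anchor can reduce a protein's membrane pool, leaving little to release and possibly sparing the most tightly bound molecules. Both enzyme groups contain it, and dividing by pre-rapamycin values erases the shift. Evidence for this comes from a single protein, so we will measure it for ours.

1. We will image the protein alone, with the anchor, and with the complete system, all without rapamycin. Expression, total DNA and time after transfection will be matched. Free EGFP will have its own wells, as will lipid reporters, which can displace the protein.

2. For each cell, we will calculate L = 100 × M/(M + C) from mean membrane intensity M and mean cytosolic intensity C. The primary comparison is unnormalized L with and without the anchor. We will also inspect the puncta.

3. Free EGFP will define the floor. Every normalized plot will mark the level expected after complete release, 100 × L(EGFP)/L(baseline).

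4. If the anchor leaves L unchanged and well above that floor, the movies will be interpreted as a test of retention over minutes. If it lowers L, we will try less anchor or another tether, accepting the change only if localization recovers and rapamycin still releases a PI(4,5)P2 reporter.

5. Any weak or absent response will be checked in anchor-free cells expressing constitutively active 5-phosphatase IV for roughly 14 hours. Controls will be inactive enzyme and protein alone. A PI(4,5)P2 reporter must leave the membrane while a phosphatidylserine reporter remains.

Loss confined to the active constitutive enzyme will count as support for lipid dependence, even with flat acute curves. It could reflect impaired recruitment, impaired assembly or indirect effects of long depletion. Any claim of direct binding will require PI(4,5)P2 vesicle assays with and without phosphatidylserine.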